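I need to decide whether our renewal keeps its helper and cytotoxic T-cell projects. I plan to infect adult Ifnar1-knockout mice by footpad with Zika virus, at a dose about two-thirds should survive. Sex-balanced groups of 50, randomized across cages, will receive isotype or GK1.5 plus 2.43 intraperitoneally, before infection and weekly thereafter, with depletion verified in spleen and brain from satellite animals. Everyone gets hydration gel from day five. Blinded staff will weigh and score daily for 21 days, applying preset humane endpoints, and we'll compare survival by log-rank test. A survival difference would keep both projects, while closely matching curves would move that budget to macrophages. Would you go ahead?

The budget decision depends on whether unchanged survival would mean that T cells are unimportant. Incomplete depletion could produce a false null, particularly behind the blood-brain barrier, but weekly dosing and verification in spleen and brain address that. Deaths from dehydration could blur the comparison, but all animals receive gel. A dose allowing about two-thirds survival also leaves room to see either benefit or harm.

The harder problem is that combined depletion is easy to interpret only when both subsets push the outcome in the same direction, as in infections where T cells mainly clear virus. Zika in Ifnar1-knockout mice may not behave that way. Without type I interferon signaling, virus reaches the central nervous system, where cytotoxic T cells can restrict replication but also damage infected neural tissue and drive paralysis. Helper cells, meanwhile, can protect by supporting neutralizing antibody and producing antiviral cytokines.

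Giving GK1.5 and 2.43 together could therefore remove both a protective response and a cause of lethal injury. Depleted mice might reach humane endpoints through uncontrolled infection about as often as controls do through immune-mediated paralysis. Exact cancellation is unnecessary, since with 50 mice per group a net difference of roughly ten to fifteen percentage points could easily go undetected. Weights and clinical scores might hint at different diseases, but could not assign them to a subset. Closely matching curves could then end two projects whose cells both matter, while providing no positive evidence for macrophages.

The study should go ahead with one change: add GK1.5-only and 2.43-only arms alongside the isotype and combined groups, and move the budget only if the single depletions also match the controls. Whether the effects would cancel at this dose is uncertain, but confidence is high that the risk is too substantial to rest the renewal on combined depletion alone.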